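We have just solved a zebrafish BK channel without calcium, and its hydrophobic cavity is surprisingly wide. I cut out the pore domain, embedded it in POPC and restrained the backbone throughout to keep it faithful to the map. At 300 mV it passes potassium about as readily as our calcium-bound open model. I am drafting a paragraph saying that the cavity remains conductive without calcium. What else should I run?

Run both models with every protein position restraint removed before you write that paragraph. A cavity like this can close by losing water, but the inner helices may first have to approach each other and rotate hydrophobic residues inward. Your restraints prevent that, even with free side chains.

1. Minimize, then fill each cavity for about 50 ns with backbone restraints of 1000 kJ/mol/nm².
2. Release the protein for at least 200 ns without voltage. Continue until cavity water, opposite-helix Cα distances, side-chain orientations and hinge hydrogen bonds plateau.
3. Run five to ten unrestrained replicas of about 1 µs at 300 mV in 1 M KCl, setting the field to voltage divided by box height. Use I = Ne/t for N net crossings in time t.
4. Confirm that any compaction is modest, reproducible and absent from the open model, with the tetramer intact and no invading lipids.

Call the relaxed pore non-conducting if hydration and current both fall well below the control, even if some water remains. Hydration should be similar at 150 mV and 0.15 M salt. Report the experimental and relaxed conformations separately, since relaxation does not prove you have found the physiological closed state.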